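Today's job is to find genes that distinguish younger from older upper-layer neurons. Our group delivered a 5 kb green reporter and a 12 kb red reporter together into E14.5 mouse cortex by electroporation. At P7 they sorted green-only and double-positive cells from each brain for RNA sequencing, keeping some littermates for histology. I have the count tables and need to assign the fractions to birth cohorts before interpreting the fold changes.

Everything hangs on that assignment, since reversing it flips every conclusion. It would be easy to argue that red started with fewer copies, ran out first, and marks the older neurons. I should expect the contrary. The progenitor zone appears to behave like a gel, letting the short plasmid reach older cells farther from the ventricle. The long one mostly reaches cells lining it, which generate later neurons that climb past their predecessors.

So I will provisionally call double-positive cells later-born and green-only cells earlier-born. In the littermates, I will measure soma distances from the pia and ask whether green-only cells lie deeper within each brain. I will also request swapped fluorophores, because dim deep cells could fall below the red gate, and a pair matched in length and supercoiling, which should show no offset. Those checks matter because the mechanism is inferred from expression in few brains.

Then I will compare fractions paired by animal. The cohorts overlap broadly, so I will describe them as enriched and expect muted expression differences.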